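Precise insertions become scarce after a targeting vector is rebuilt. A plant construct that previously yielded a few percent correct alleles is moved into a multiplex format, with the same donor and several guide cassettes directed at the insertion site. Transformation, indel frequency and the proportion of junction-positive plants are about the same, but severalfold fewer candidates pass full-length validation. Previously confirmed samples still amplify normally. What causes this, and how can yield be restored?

The likeliest cause is the extra guide cassettes themselves. When one guide already gives efficient knock-in, more cassettes, identical or different, may add no cutting and can lower precise insertions severalfold while the junction-positive rate hides the loss. Cas9 supply or useful cutting may already be saturated, and overlapping complexes may compete or obstruct repair. The mechanism is unproven and the effect does not hold at every locus or in every system, so check it at yours.

Three other causes are worth considering. If the added guides differ from the original, their targets may remain intact in the donor or edited allele, where cutting damages the template or reopens a finished insertion. Simultaneous genomic cuts can delete or invert the sequence that the arms need to pair with, favouring homologous repair at one end and end joining at the other. Less likely, repeated promoters and scaffolds have allowed the new vector to rearrange and damage the donor. Normal transformation, indel rates and control amplification argue against problems with delivery, nuclease activity or the assay.

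To distinguish these, first search every guide, with its PAM, against the donor and the predicted final allele, allowing for near matches. Then sequence both junctions in about ten failed candidates, using long reads where possible. Breakpoints at added guide sites retained in the donor support donor cutting or recutting, although deletions between sites can also arise from cutting the chromosome alone. If the donor is already resistant to every guide and such deletions are absent, cassette number itself remains the main suspect. The same defect in independent plants points to the vector, so sequence the whole plasmid recovered from Agrobacterium.

The most dependable fix is to return to one cassette of the original guide, since the extra guides have not increased indels or candidates. Reserve multiple cassettes for loci where single guides target poorly or cannot be tested. There, keep only guides whose targets the insertion destroys, or block each with a PAM change or several seed mismatches, kept silent in coding sequence. The arms should extend well beyond the outermost cuts. Retain any deliberate donor release sites outside the arms.

Run the single-guide vector alongside the multiplex one and compare fully validated alleles per transformant, using primers outside both arms. Precise events are few, so allow a few hundred transformants each. Requiring both junctions in the first screen will remove many defective candidates early.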